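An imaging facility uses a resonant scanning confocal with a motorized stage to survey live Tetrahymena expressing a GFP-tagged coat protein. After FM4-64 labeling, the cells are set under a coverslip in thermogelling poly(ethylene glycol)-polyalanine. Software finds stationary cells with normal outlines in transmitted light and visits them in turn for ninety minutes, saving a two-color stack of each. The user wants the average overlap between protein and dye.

Tetrahymena held under a coverslip can acquire apparent multivesicular phagosomes that fill with FM4-64, and more cells are affected as time passes. Polyethylene oxide particularly favors this, but thermogel mounts also need screening.

**Question 1. Why might the automatic average be misleading?**

The software judges outlines and so admits cells containing these bodies, whose dye is then treated as endosomal. If they lack the coat protein and contain a fraction f of the measured dye, the dye's score is multiplied by 1 − f. If they contain the protein or autofluoresce, it may increase. A longer run adds more of the cells most likely to be affected.

**Question 2. How should the survey be run?**

Keep induction as low as visibility allows, and lower food vacuole autofluorescence by giving cells two hours in 0.2% yeast extract with 0.003% iron EDTA. Observe a test mount for dye-positive bodies of phagosome size with vesicles inside. Define a rejection rule that spares ordinary food vacuoles and normal posterior endosome clusters. Divide the survey among fresh mounts, ending each run before affected cells become common.

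Most importantly, review each cell's entire dye stack without displaying GFP, and quantify only cells with few or none of the bodies. Remove affected cells altogether, because the disturbance may extend to other traffic. Save each decision with the time since mounting.

In single planes with simultaneously acquired channels, make a separate threshold mask for each color. Each color's overlap is its summed intensity in the intersection divided by its summed intensity in its own mask.

**Question 3. How can the user tell whether this worked?**

Only qualitative descriptions of the artifact exist, so the user should graph overlap and rejection frequency against mount age. Any drift calls for comparing fresh and aged mounts equally long after labeling, which separates mounting from normal dye transport. Rejections should also be compared with untagged cells. Bodies present from the outset only in the tagged strain may be a phenotype and should be reported.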